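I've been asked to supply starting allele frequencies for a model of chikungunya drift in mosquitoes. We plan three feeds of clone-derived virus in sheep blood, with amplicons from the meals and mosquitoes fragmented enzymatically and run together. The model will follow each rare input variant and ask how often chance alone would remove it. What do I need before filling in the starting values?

I can't just copy the bloodmeal calls. With chikungunya in sheep blood, a batch can show surplus rare G>U calls, inflating variant counts and nucleotide diversity, and enzymatic fragmentation doesn't prevent that. My model would read their absence in mosquitoes as extinction. So I'll downsample the three meals and the mosquito samples to equal depth and compare frequencies for all twelve substitution types. Any meal where G>U sticks out gets held back from the model. If G>U is comparably low everywhere, I'll enter the frequencies as called.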